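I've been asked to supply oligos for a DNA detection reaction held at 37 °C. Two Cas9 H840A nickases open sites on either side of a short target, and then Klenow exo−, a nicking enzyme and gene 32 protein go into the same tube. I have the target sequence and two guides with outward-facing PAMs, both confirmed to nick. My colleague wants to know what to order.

Before scoring anything, I need to ask what each primer will bind in round two. The first copy runs toward the other Cas9, which Klenow seemingly cannot push off. That copy ends at the protospacer's inner edge and never acquires the far flap sequence. A primer matching only that flap would have nothing to hold, leaving me with linear copying.

So I'll write each oligo as a 5′ nicking-site tail, about 16 flap-complementary bases, and a 3′ overhang continuing into the DNA between the sites. The overhang goes into the nearest-neighbor calculator by itself, and I'll lengthen it until its Tm passes 50 °C. I expect 15–25 bases. That sounds generous for 37 °C, but gene 32 protein destabilizes duplexes. The flap segment hardly needs tuning, as 40–56 °C will do.

Before ordering, I'll sketch both shortened copies and align the opposite primers to them. The blockage is an inference and 50 °C is a working rule, so a change of polymerase would call for a series of overhang lengths.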